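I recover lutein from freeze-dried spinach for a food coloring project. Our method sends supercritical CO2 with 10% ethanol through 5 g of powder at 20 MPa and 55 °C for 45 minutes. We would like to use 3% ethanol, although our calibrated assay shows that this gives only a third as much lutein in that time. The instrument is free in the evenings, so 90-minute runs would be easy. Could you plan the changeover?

Measure how much lutein the 3% fluid delivers after minute 45, because that decides whether evening runs are worthwhile. Simply extending the time assumes that all the usual lutein remains accessible, yet a leaner fluid can have a lower ceiling. It can also keep extracting and almost close the gap. Published experience goes both ways, so test your spinach.

Run both blends for at least 90 minutes, changing vials at 5, 15, 30, 45, 65 and 90 minutes. Plot cumulative milligrams per gram against F = flow × time / powder mass, keeping the absolute scale. Fit Y = A × (1 − exp(−kF)) to each blend separately, so each has its own ceiling A and rate constant k.

Now multiply your one-third by the 3% blend's ratio of 90-minute to 45-minute yield. A flattened curve will leave you below about 40% of normal, whereas a rising one could do much better. If it stalls, re-extract the spent powder at 10% to see whether lutein remains. In that case, keep the richer blend and stop when its curve levels off.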